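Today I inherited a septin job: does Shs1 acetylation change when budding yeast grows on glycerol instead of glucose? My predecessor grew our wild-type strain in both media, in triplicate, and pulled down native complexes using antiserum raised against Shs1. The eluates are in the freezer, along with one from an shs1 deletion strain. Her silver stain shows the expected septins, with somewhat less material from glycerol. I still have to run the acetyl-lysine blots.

These signals arise when enzymes acetylate a protein inside the cell, the pulldown collects it, and an antibody binds the modified lysines. Trouble can begin at the first stage if the target is a fusion, since a C-terminal tag can greatly reduce Shs1 acetylation. That is when I would leave Shs1 alone and collect it through tagged Cdc11.

Here the strain is wild type and the capture reagent is an antiserum, so the Shs1 in my tubes is already the native protein. I have no reason to build another strain.

I will run the eluates on 7.5% gels, check that Shs1 separates from Cdc3, and probe parallel blots for acetyl-lysine and total Shs1. The deletion sample will reveal any unrelated background at that position. Using unsaturated exposures, I will divide each acetyl signal by the Shs1 recovered, which keeps the lower glycerol yield from looking like lost acetylation. Then I will compare those ratios between media across the replicates and report the result.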